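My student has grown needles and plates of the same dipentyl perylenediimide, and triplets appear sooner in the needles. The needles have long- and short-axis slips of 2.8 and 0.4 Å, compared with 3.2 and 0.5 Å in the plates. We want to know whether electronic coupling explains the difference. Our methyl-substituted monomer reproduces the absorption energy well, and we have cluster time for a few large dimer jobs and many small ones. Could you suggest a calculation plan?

Spend the large jobs on establishing how much pentyl chain you need. Both forms have the kind of offset that brings chain hydrogens close to the orbital-bearing carbons next door. A methyl model discards those hydrogens while still getting the absorption right. Its coupling can be wrong by as much as about twofold, and it may be too high in one form and too low in the other.

1. Display both crystal dimers with complete pentyl groups, and mark the chain atoms near the opposite π core.

2. Cut beyond the marked atoms, leaving ethyl or longer. Copy each form's own chain orientation, slips and spacing. An ethyl group rotated away from the neighbour defeats the purpose.

3. Generate the monomer ground, excited singlet, triplet, cation and anion wavefunctions, initially with CASSCF(8,8).

4. Allow both charge-transfer configurations to mix with the singlet excitations and, independently, with the triplet pair. Expect this to strengthen the coupling around tenfold. Calculate V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²), using Hamiltonian elements H and overlap S for the resulting initial and final states. Include the dark exciton as well as the bright one.

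5. For each form, compare the shortened model with full pentyl at the same affordable level. Restore more carbons if V differs, then use the accepted model for the small jobs. This matters because ethyl has seldom been checked against real chains. Matching hydrogen against methyl cannot substitute, as neither contains the contact.

6. Compare the forms through V² exp(−ΔE/2kT), taking ΔE as the dynamically correlated triplet-pair energy minus the singlet energy.

Coupling is a supported explanation only if the needles' advantage in V is clearly larger than the discrepancy left in step 5 and survives the energy factor.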